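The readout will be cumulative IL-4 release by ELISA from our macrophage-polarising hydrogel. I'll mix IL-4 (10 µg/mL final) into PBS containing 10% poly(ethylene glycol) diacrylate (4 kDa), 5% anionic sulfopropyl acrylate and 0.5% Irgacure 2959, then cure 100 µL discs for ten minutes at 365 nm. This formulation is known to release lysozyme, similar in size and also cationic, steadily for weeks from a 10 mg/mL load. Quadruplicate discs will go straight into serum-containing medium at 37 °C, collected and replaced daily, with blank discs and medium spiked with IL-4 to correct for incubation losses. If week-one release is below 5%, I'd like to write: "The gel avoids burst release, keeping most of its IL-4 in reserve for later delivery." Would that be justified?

Each disc holds 1 µg of IL-4, so 5% is 50 ng, which an ELISA should see easily even when spread across a week. The blanks cover background, and the spiked medium covers losses after release. So a low result would probably mean that little recognisable IL-4 came out. But "in reserve" says the rest is intact and can still leave, and the spike never goes through gel formation.

What happens to the protein in there? The PEG mesh slows diffusion, though it could also trap some permanently. The sulfonates bind cationic protein, and at such a small load the strongest sites might hold nearly all of it. Salt and serum proteins will compete, but we don't know how well.

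Then there's the Irgacure. Its radicals, and the growing acrylate chains, can also attack proteins, altering side chains or grafting them to the network. At 0.5% it's about 22 mM, against roughly 0.7 µM IL-4, a thirty-thousandfold excess. Only part will cleave in ten minutes, and acrylate will take most of the radicals, but very little side reaction is needed, and there's no stated carrier protein to share it.

Does the lysozyme result reassure us? It was loaded at a thousand times the concentration. Losing a microgram to damage or tight binding would cost 0.1% of that load and go unnoticed, while the same loss here is everything. The loss needn't be a fixed amount, but lysozyme can't exclude it. And damaged or tethered IL-4 would give just the low, flat curve you'd be calling a reserve.

So no, that sentence wouldn't be justified. I'd write, "Less than 5% of the loaded IL-4 was detected in the medium over seven days." Before claiming a reserve, I'd extract crushed day-seven discs in high salt with carrier protein, alongside a spike-recovery control, and require most of the missing IL-4 to come back, with the desalted extract still active on macrophages.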